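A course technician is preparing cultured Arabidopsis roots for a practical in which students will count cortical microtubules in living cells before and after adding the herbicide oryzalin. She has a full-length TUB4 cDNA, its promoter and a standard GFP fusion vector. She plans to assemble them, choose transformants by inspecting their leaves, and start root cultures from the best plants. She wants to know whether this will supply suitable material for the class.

**1. What would students probably see in the untreated roots?**

They would see diffuse fluorescence, as though the herbicide had already acted. The unaltered fusion marks filaments in leaves yet remains in the cytosol of roots. Picking other transformants is unlikely to cure this, and 35S overexpression weakens seedlings.

**2. What should she build?**

She should make TUB4 with the T166A substitution, which greatly improves assembly into root microtubules. It replaces a phosphorylatable threonine with alanine, with tubulin's starting methionine counted as residue 1. GFP goes on the N-terminus, and roughly 1.5 kb of TUB4 promoter drives expression. Aspartate will not do, because T166D behaves like wild type.

**3. How should she choose material for the class?**

She should inspect roots from around ten lines, then recheck them in culture, where performance needs confirming. She should score filament crossings per micrometre of a line across the cell and verify the filaments by antibody staining. Because normal growth has only been described qualitatively, she should also compare elongation, skewing and twisting with untransformed plants.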